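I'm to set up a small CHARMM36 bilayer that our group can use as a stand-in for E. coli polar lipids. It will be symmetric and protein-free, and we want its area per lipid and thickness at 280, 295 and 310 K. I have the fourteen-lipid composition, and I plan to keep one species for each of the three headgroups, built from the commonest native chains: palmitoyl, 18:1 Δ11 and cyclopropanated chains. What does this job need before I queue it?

My only unsaturated chain is Δ11, and such reductions can come out modestly too ordered, especially when cold. First I'll match the full mixture's saturated fraction, about 37%, even if one lipid gets no saturated chain. Since labs report differing results, I'll compare area, thickness and tail order in replicate full and reduced bilayers at 280 K. Agreement means the native chains stay. If mine is too ordered, I'll try non-native 18:1 Δ9, which largely restores these properties in CHARMM36, though it overshoots in Martini 3. If that misses too, I'll keep all fourteen lipids.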